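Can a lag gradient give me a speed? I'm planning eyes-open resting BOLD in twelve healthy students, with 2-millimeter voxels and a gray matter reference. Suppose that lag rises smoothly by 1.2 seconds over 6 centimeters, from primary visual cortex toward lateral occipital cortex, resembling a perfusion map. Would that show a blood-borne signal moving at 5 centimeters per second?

Best answer: Dividing distance by delay assumes that something covered the distance. A row of stationary responders, each a little slower than its neighbor, gives the same smooth gradient when all are triggered together.

Your responders are patches of cortical vasculature, and primary areas tend to be the quick ones. Arterial arrival differences reach only about half a second, so assigning all 1.2 seconds to transit would probably exaggerate travel time and give a meaningless speed. Resemblance to perfusion doesn't settle it, because arrival and response delays probably vary together.

The likeliest reading is a slower local hemodynamic response laterally. Such patterns can follow a synchronous trigger and occur within individual network signals, so don't expect global regression to erase yours.

This hasn't held uniformly across labs, but visual cortex is a convenient place to check. Show a wide-field reversing checkerboard, 6 seconds on and 24 off, which activates the region with neural latency differences under about 0.1 seconds. Map lags against the activated region's mean, center both maps, and correlate their shared voxels. If the gradient reappears, drop the speed and report lags as most likely reflecting regional differences in hemodynamic response timing.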